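Dear colleague,

A cell biologist naturally assumes that a validated antibody shows its protein wherever it lies. Yet one against METTL3 lights up the nucleus and barely registers the cytoplasmic share, which it detects once the protein is denatured. Partners or folding possibly obscure its site.

Biochemists can similarly lose a real interaction by testing an intact two-subunit protein. The docking surface is probably sandwiched between the halves, and binding appears when acid parts them. In both cases, some disruption reveals what preservation hides. This brings me to your plan.

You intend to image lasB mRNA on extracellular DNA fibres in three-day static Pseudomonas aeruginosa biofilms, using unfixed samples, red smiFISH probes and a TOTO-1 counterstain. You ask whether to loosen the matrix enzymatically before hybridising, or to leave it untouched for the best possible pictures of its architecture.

You too are seeking one member of a complex, and a probe cannot report what it cannot touch. Your RNA is the docking surface, with DNA lying against it. Untouched biofilms will give handsome fibres that falsely appear free of lasB.

So loosen the matrix, using RNase-free DNase I to uncover the RNA. Unlike the biochemists, you need to keep most of the obstruction, because you are photographing it. Compare 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C, expecting to need one of the higher two. Take the lowest that labels continuous fibres clearly, and save an undigested sample for the architecture.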